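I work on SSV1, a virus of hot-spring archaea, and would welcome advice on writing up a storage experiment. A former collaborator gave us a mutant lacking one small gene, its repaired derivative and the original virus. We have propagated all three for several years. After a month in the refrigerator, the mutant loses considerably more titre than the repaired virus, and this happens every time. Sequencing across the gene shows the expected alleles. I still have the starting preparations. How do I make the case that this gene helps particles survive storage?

Have the starting preparations of all three viruses sequenced in full before you make that claim. You have shown that two stocks keep differently, but their shared ancestry is still an assumption. Isolating clones, propagating them for years and occasionally confusing tubes can leave supposed partners with many different proteins, even when the target alleles are right. A change in a structural protein would show up in your assay just as reproducibly as an effect of your deletion.

1. Extract DNA from the preparations you tested. Avoid growing fresh ones, which could change the population.
2. Map everything to a single SSV1 reference. Inspect base substitutions, small insertions and deletions, large missing regions and any sequence from related viruses. Make sure your deletion ends where it should, and write down what the reads cannot resolve.
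3. Work out what each variant does to its protein, and divide the reads carrying it by all reads covering that site. A value well between zero and one points to a mixed population.
4. Put the mutant and repaired virus side by side, which is the step that matters most. Apart from the repair, nearly fixed variants in the mutant should reappear in its derivative. If each has many of its own, doubt that one came directly from the other. Any unshared change is a possible explanation.
5. If the deletion alone distinguishes them, ascribe the storage defect to it, allowing for overlapping or nearby genes. Should the original virus match the mutant instead, use that as your control.
6. If neither matches, make a new pair from one cloned genome and sequence those too. Alternatively, check that independent deletion mutants decay quickly while several intact strains do not. A suspect variant also present in a stable strain is unlikely to be the whole cause.

Evidence on mismatched pairs is limited and comes from other viruses, so only your reads can tell you about yours. Many incidental mutations have no detectable effect. Until you know, report the measured titre losses and explain that verification covered the target gene only, leaving other mutations unexcluded.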